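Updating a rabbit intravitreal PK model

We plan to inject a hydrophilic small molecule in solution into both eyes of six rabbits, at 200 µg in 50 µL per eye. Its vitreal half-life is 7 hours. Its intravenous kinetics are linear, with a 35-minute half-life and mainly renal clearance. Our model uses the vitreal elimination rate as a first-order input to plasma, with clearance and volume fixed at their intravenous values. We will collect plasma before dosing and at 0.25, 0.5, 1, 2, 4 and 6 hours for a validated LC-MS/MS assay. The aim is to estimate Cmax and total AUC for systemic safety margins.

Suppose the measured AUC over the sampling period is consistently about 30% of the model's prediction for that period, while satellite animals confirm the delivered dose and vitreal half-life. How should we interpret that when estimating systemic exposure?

With a 7-hour vitreal half-life and a 35-minute plasma half-life, release from the eye controls the plasma curve. Even your own model puts only about 40% of total AUC within six hours. Short sampling alone cannot explain the discrepancy, though, because you are comparing the same period in both cases.

The satellites rule out underdosing and slower vitreal elimination, and a validated assay makes a threefold measurement error unlikely. Clearance would have to be roughly tripled, which is hard to justify with linear, mainly renal kinetics. A missed peak is also improbable given your early samples and such slow input.

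The weak assumption is that drug leaving the vitreous immediately enters plasma. A hydrophilic molecule may pass through the aqueous humor or linger in ocular tissues first. Ordinary aqueous turnover adds only an hour or two, probably too little to explain the whole gap, but reversible tissue binding could add much more, although results on such long delays differ between labs. Alternatively, some drug could be metabolized or degraded in the eye and never reach plasma intact. The vitreal half-life measures disappearance and cannot separate these possibilities.

They have very different consequences. With delay, total AUC still equals dose divided by clearance, and the peak is lower and later, possibly after your last sample. With local loss, total exposure to the parent drug really is smaller. Concentrations still climbing from four to six hours would favor delay, whereas the predicted shape at reduced height, peaking around two to three hours, would favor loss. Neither pattern would tell you how much arrives later.

I am confident that the 30% ratio alone does not establish 30% bioavailability. For a drug cleared mainly unchanged by the kidneys I would lean toward delay, though only moderately, and scaling down the model would risk overstating your AUC safety margin about threefold.

Keep the full 400 µg per rabbit divided by intravenous clearance as your working total AUC, with the original predicted Cmax as a probably conservative value. Then extend plasma sampling to about 48 hours, or until the terminal decline is clear, and fit delay and bioavailability separately before lowering either estimate.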